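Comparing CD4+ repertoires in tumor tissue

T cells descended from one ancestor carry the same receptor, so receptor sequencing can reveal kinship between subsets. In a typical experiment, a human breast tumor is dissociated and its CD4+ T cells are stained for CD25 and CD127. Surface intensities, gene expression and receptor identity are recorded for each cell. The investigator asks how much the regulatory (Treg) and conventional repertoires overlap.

Analyze three populations: CD25-negative, CD25+CD127-low and CD25+CD127+. Although the last is mostly conventional in blood, in breast tumors it can resemble activated Tregs and account for much of the sharing with them. Labeling it conventional then turns kinship between two Treg-like groups into apparent overlap between lineages.

Regard these cells as provisionally Treg-like. Because the evidence is limited, confirm that their FOXP3, CCR8, LAYN and CTLA4 expression approaches that of the same tumor's Tregs and exceeds that of its CD25-negative cells. Report all three pairwise repertoire similarities for each patient.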